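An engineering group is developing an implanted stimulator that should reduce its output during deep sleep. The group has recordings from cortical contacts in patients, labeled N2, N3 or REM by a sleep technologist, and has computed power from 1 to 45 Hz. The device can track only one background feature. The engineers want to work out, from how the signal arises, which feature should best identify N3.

Field potentials largely sum many brief currents. Randomly timed currents that decay exponentially with time constant τ produce power proportional to 1/(1 + (2πfτ)²). This is flat at low frequencies and falls beyond 1/(2πτ). Allowing a general falloff exponent χ and offset b gives

log10 P(f) = b − log10(k + f^χ).

Power reaches half its plateau at the knee frequency, f_k = k^(1/χ). Differentiating with respect to log10 f gives

local slope = −χ / (1 + (f_k/f)^χ).

A fitted line averages these local slopes. Lowering f_k therefore steepens it without any change in χ. For illustration, with χ = 2, moving the knee from 10 to 5 Hz changes the slope at 10 Hz from −1 to −1.6.

Algebra cannot say which parameter sleep changes. In intracranial recordings, expect the knee to fall substantially in N3 while χ barely differs among N2, N3 and REM. Thus χ follows neither broadband slopes, which are steepest in N3, nor 30–45 Hz slopes, often steepest in REM. Knee frequency is the feature to build around. The evidence is preliminary, so verify it as follows.

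1. Size the validation around knee differences, allowing for weaker effects across patients than across regions.
2. Inspect log-log Welch spectra from 15-second windows for bends. Fit with k free and with k = 0, permitting eight peaks at most, 1–12 Hz wide.
3. Since false peaks can mimic curvature and inflate R², choose within each stage by the lower BIC = N·ln(MSE) + p·ln(N). N counts frequency bins, and p is three per peak plus three with a knee or two without.
4. Flag knees beyond the fitted range, report f_k with both exponents, and test χ against a preset equivalence margin.
5. Check the derivation's flat plateau by fitting a line from 1 Hz to f_k, because this slope may also change with stage.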